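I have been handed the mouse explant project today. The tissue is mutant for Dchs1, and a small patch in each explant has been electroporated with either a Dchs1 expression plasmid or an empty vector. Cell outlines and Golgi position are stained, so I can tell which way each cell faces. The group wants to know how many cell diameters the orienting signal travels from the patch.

What catches my eye is that nothing here shows what this plasmid does when Dchs1 cannot signal. An overexpressing patch might distort its surroundings, and I would mistake a slight turn in distant cells for propagation. Empty vector cannot reveal that.

Dchs1 binds Fat4, so I need the same plasmid in Fat4 mutant explants. I also need Fat4 mutants with empty vector, because I cannot assume that the two mutants start with the same orientations.

I will score blind, using the cosine of each cell's angle to the patch, and average by ring within each explant. For every ring, I will take plasmid minus vector in Dchs1 mutants and subtract plasmid minus vector in Fat4 mutants. Explants will be the replicates for my confidence intervals. The range ends at the last consecutive ring with a clear excess in the signal's direction.

I do not know whether side effects are alike in these mutants, so I will compare patch size, expression and tissue distortion. If an outer ring turns regardless of its inner neighbour, I will doubt relay.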